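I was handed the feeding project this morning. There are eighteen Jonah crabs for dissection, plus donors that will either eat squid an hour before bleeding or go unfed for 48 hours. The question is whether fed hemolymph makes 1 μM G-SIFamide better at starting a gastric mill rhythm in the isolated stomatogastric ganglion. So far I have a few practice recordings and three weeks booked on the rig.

Pairing is tempting with so few animals, but I only get one usable trial from each ganglion. Once it has seen peptide in hemolymph, its gastric response will be mostly gone, and I cannot count on an afternoon's washing to restore it.

Could a recovery check rescue me? Pyloric speeding survives desensitization, and 1 μM in saline seldom starts the gastric rhythm even in fresh tissue. Neither would warn me.

So I will draw lots for nine fed and nine unfed preparations. After cutting descending inputs, I will wait 30 minutes, then run saline and 1 μM peptide in saline for 15 minutes apiece. That mild control can safely go first. After a 60–90 minute wash come 15 minutes of the assigned hemolymph and 15 with peptide added.

I need a clean inferior cardiac signal, since bursts of a second or more, with pyloric pauses and coordinated gastric firing, identify this rhythm. Dorsal gastric timing wanders too much to rely on alternation. I will skip the first minute, classify four 200-second stretches, and compare each ganglion's rhythmic share across groups. Most ganglia may respond at least briefly, so yes/no scoring would tell me little.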